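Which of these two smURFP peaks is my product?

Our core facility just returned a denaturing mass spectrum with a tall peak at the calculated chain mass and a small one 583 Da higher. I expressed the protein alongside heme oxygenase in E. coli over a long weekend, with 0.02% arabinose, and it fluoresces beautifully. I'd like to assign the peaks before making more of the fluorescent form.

The small one carries biliverdin, so most of your chains are empty. That is unsurprising after strong induction, which probably overwhelms the pigment supply. Simply scaling up would reproduce the problem.

The biggest improvement should come from dropping to 0.002% arabinose, which can load well over half the chains. To approach two chromophores per dimer, shake that new protein at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C, then repurify on nickel. This recipe has little replication, so confirm that the lighter peak shrinks.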